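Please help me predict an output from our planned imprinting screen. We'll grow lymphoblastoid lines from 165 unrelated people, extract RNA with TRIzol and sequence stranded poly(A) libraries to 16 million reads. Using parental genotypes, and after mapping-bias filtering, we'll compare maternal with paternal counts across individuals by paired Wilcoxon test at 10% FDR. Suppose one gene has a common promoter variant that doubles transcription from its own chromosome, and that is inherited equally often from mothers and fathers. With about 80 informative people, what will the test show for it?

Let's start at the promoter. In someone heterozygous for the variant, two transcripts come from the strong chromosome for every one from the weak. Promoter homozygotes give equal amounts, even if an exonic marker makes them informative.

Next we follow the RNA. Decay, TRIzol extraction and poly(A) selection all lose molecules, but the two alleles should be lost alike, and none of these steps recognises parental origin. Stranded sequencing separates out antisense transcripts, and we leave behind reads that miss a marker. Could residual mapping bias matter? It might nudge the 2:1 ratio, but it follows sequence, so it favours neither parent.

Now we relabel the reads by parent. Promoter heterozygotes become about 67% maternal or 33% maternal, equally often. Could a lopsided sample fool us? If all 80 are heterozygous, we expect a 40:40 split, give or take roughly four or five people. We would need around 50:30 even for nominal significance, and the test already allows for that chance variation.

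So we expect positive and negative ranks to roughly cancel, leaving a pooled maternal fraction near 50% and a nonsignificant result at 10% FDR, barring an ordinary chance false positive. Individuals will show clear allelic imbalance, but the gene should not be called imprinted.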